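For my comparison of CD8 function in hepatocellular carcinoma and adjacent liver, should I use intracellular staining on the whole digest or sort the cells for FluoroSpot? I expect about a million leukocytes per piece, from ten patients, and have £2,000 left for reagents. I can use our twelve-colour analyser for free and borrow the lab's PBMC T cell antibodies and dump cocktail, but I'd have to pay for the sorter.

Use intracellular staining on the whole digest. It avoids sorting fees and losses, and gives you phenotype alongside function. FluoroSpot is better mainly for rare antigen-specific responses.

- Check the borrowed dump for CD14, CD56 and CD16, which can remove genuine liver CD8s, possibly unequally between tissues. CD19 and a viability dye are enough, with scatter, strict singlets and CD3 excluding monocytes.
- Give CD14 its own channel. CD8s that acquire it from myeloid cells can be strong cytokine producers and commoner in tumour. Their frequency varies between labs, so check yours with Fc block and a fluorescence-minus-one control.
- Split each piece into unstimulated, anti-CD3/CD28 and PMA/ionomycin wells, about 300,000 leukocytes each. Stimulate for five hours with brefeldin A, monensin and CD107a antibody.
- Spend the money on those reagents, fixation and permeabilisation buffers, and IFN-γ and TNF antibodies, then CD103 and PD-1.

Run each patient's pair together. Before the first, put some PBMCs through your digest to check that the borrowed antibodies' epitopes survive.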